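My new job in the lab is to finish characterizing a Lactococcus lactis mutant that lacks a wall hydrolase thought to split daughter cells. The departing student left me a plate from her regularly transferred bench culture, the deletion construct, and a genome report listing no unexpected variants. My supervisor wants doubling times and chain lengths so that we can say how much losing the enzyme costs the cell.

The natural move is to measure her plate and trust the genome report. But separation mutants can become much healthier within about five transfers without detectable suppressors, so I could underestimate the cost. That evidence comes from just one species, so I'll check mine. I'll rebuild several independent mutants, freeze and score them immediately, then transfer them and the parent as often as she did, at least five times. Comparing early and late stocks together will show whether growth improves or the longest chains disappear. If so, I'll report both with passage numbers and rely on the earliest.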